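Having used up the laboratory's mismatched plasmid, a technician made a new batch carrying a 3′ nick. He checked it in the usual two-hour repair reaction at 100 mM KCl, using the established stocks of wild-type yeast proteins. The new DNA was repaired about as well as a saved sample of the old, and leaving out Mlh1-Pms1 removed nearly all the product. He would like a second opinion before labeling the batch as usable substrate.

His check is suitable, and he can release the DNA once it repeats consistently.

A good repair signal in a single buffer deserves suspicion when it is used to declare a mutant protein functional. An altered Msh2-Msh6 can support normal repair at 100 mM KCl and yet activate Mlh1-Pms1 poorly at 140 mM. Showing that the repair needs the endonuclease does not rule this out, so such a claim calls for repair and nicking assays at both concentrations.

All of his proteins, however, are wild type. The only thing that differs between his reactions is the batch of plasmid, and there is no mutant defect for the buffer to conceal. The everyday buffer is the right place to find out whether the DNA performs as it should.

He should finish in the ordinary way. For each batch, he subtracts the product formed without Mlh1-Pms1 from that formed in the complete reaction, then divides the new batch's value by the old one's. A ratio near one, recorded with the reaction conditions, answers his question.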